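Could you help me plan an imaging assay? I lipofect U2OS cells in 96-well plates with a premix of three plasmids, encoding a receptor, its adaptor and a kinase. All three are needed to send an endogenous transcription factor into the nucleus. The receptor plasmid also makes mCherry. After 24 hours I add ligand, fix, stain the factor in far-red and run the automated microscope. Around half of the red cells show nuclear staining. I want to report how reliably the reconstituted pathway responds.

Your denominator probably includes cells that lack part of the pathway. Lipofection can deliver thousands of plasmid copies per cell, but uptake does not guarantee expression. With three plasmids, perhaps only half of the expressing cells detectably express them all, so mCherry cannot identify complete cells. Extra DNA tends to add toxicity without closing that gap.

1. Give each plasmid its own reporter. Keep mCherry, add blue and green proteins to the others, and reserve far-red for your stain. If you need blue for nuclei, combine two genes on one plasmid.
2. Image wells transfected with each plasmid alone to measure and correct bleed-through.
3. Prepare three control wells, each omitting one plasmid. Set each reporter's threshold just above the background in the well that lacks it. Co-lipofection may halve reporter brightness, so choose exposures on the mixed wells and hold them constant.
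4. Segment healthy, well-separated cells, and score the response in those above all three thresholds. Report the any-positive and all-positive fractions separately.
5. Pilot both fixed total DNA and a full dose of each plasmid. Compare all-positive yield, geometric mean intensity and toxicity, then choose the number of fields from the all-positive fraction.
6. Compare nuclear staining in complete, partial and negative cells. Responses among apparently partial cells may mean that a reporter is too dim.

For your existing images, estimate the complete share of red cells as c / [c + q(1−c)]. Here c is the all-positive share of expressing cells, and q, the share of partial cells that are red, lies between 1/3 and 2/3 if the plasmids behave alike. Taking c as one half gives 60-75%.

Label that range as a derived estimate. The assumed c rests on one cell line and one lipid reagent, and efficient transfection may do better, so measure it in your three-color wells.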